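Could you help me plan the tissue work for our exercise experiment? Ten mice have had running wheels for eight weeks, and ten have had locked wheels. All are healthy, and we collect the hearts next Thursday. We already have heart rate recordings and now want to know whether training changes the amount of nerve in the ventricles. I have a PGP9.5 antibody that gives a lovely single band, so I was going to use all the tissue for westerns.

Most PGP9.5 in a mouse ventricular lysate appears to come from cardiomyocytes, even when the heart is healthy. The protein is the enzyme UCHL1, and muscle accounts for something like three quarters of it, as well as for its increase after an infarct. Your westerns could therefore miss substantial nerve growth or mistake a small change in muscle for it. Build Thursday around microscopy.

1. Set aside a midventricular slice from every heart before making any lysate.
2. Label sections for PGP9.5, cardiac troponin T and tyrosine hydroxylase, which independently marks sympathetic fibers.
3. Image equivalent regions, depths and orientations, setting thresholds against myocyte staining in both groups.
4. Keep only fiber-shaped profiles outside myocytes. Divide their area by myocardial area, average per mouse, and express this relative to the locked-wheel mean.
5. Measure myocyte size, because any enlargement with training will spread the same nerves more thinly.

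The muscle share is a provisional estimate and has not been established for trained animals. Denervated or cell-specific knockout hearts would let you check it in your model.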